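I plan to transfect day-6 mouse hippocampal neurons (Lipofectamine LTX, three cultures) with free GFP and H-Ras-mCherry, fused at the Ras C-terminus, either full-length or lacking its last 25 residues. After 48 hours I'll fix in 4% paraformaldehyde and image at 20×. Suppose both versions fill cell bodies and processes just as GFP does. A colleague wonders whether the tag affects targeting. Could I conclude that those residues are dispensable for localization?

At face value, if deleting 25 residues leaves the distribution unchanged, those residues are not needed for localization. That reasoning requires the full-length fusion to be targeted normally, however, and here your colleague has identified a real problem.

H-Ras ends in a CAAX motif, CVLS. Farnesyltransferase modifies its cysteine only when the motif lies at the extreme C-terminus. The last three residues are then removed, the cysteine is methylated, and palmitoylation of cysteines 181 and 184 supports stable membrane binding and delivery to the plasma membrane. Fusing mCherry after CVLS makes the motif internal, which prevents farnesylation and the steps that depend on it.

Both of your constructs should therefore be soluble. The truncated one lacks the targeting sequence, and the full-length one cannot use it. Their resemblance to free GFP is just what you would expect, and all three cultures would reproduce it because the cause is built into the plasmid.

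Move the tag to the N-terminus and compare mCherry-H-Ras, with its native CVLS ending, against the same construct lacking the last 25 residues. A full-length C186S mutant makes a useful control for loss of farnesylation. Take confocal sections through the cell body at about 60×, since membrane and cytosolic signals are hard to distinguish in thin processes at 20×, and compare line profiles with GFP. Full-length protein should outline the plasma membrane, with some Golgi signal and little in the nucleus, while the deletion and C186S versions should be diffuse.

So you could not conclude that the residues are dispensable. They contain the H-Ras membrane anchor, and the two versions would look alike because the tag had already disabled it.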